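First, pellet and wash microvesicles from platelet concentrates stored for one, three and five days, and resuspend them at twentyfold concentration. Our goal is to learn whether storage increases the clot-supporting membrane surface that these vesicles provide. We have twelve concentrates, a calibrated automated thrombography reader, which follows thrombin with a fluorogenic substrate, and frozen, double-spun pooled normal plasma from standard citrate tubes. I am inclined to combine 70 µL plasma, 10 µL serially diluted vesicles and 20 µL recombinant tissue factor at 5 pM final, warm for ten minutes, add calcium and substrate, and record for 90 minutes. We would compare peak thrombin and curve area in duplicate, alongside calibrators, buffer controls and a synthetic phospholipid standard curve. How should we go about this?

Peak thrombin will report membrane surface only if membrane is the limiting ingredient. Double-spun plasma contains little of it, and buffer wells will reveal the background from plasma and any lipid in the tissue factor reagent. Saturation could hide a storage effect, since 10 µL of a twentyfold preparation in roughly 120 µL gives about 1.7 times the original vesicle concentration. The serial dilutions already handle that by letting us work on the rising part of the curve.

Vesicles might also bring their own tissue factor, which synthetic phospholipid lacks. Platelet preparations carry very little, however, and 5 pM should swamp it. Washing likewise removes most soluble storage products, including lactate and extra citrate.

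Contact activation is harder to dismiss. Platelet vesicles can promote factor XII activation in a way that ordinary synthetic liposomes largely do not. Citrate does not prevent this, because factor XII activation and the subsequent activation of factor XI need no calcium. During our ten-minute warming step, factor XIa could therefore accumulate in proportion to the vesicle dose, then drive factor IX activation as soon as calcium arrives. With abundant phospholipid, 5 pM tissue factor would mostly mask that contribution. Does keeping lipid scarce change that? Factor IXa made through the contact route needs membrane to activate factor X, and both routes then depend on the same prothrombinase. A shortage of surface therefore restrains both, and gives us no clear reason to expect the contact route to take over.

What matters is which ingredient starts the reaction. If vesicles were the only trigger, initiation would be weak, so background contact activation and the plasma's natural inhibitors could decide whether we got a usable curve at all. Here every well receives 5 pM tissue factor, a strong and uniform trigger. The vesicles only have to supply the surface on which the enzymes assemble, which is the property we want to measure.

We should go ahead as planned with the existing plasma pool. Compare storage days within each concentrate at dilutions on the rising part of the standard curve, and use the buffer wells to judge background lipid. We can be fairly confident that differences in peak thrombin will mainly reflect clot-supporting surface.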